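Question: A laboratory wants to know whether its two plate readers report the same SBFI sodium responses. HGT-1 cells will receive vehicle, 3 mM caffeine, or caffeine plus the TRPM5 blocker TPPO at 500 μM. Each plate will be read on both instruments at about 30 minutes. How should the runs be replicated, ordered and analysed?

Model answer: The layout resembles an attempt to measure a protein's contribution by inhibiting it, where a drug's other effects get charged to that protein. Guanidine's toxicity to yeast at room temperature, for example, can be misread as a need for its target, Hsp104. Here TPPO raises the signal itself, possibly through other channels, and roughly doubles the caffeine response, so a question about TRPM5 would require knockdown.

However, nothing is being attributed to TRPM5. Both instruments see the same wells and should agree whatever produces the signal.

Keep the treatments. Because responses are only a few percent, use six wells per condition on at least four independently prepared plates. Read each plate on the two instruments in quick succession, alternating which goes first. Normalize to vehicle on each reader, plot paired differences against their means, and judge them against a tolerance chosen beforehand.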